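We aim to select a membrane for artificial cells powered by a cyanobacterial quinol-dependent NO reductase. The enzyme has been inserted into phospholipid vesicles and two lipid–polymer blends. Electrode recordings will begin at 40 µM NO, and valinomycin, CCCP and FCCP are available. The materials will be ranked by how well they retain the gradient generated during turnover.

The customary ranking uses the increase in initial rate after valinomycin plus a protonophore, but valinomycin may inhibit the reductase and make a tight membrane look leaky. How widely this occurs among these enzymes is uncertain, so reagent screening will come first.

Using detergent-solubilised protein and our working donor and doses, we will measure activity with each ionophore and each proposed combination, relative to solvent. No gradient is possible in that assay, so any loss is direct inhibition. A protonophore retaining essentially full activity will be the sole uncoupler. Our first candidate is 10 µM CCCP, and FCCP must qualify separately.

Fresh aliquots of each material will then be recorded with and without that protonophore until NO is exhausted. Initial slopes will be excluded, because NO above roughly 20 µM can depress uncoupled activity disproportionately. The score will be uncoupled slope / coupled slope, both taken at 8 µM NO unless the full traces locate a different optimum.

We will confirm the ranking with a second donor system. Materials scoring near 1 will undergo direct potential measurement before rejection.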